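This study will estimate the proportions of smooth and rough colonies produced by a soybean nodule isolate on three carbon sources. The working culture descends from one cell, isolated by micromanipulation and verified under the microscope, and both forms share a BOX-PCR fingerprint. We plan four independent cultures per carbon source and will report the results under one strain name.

Recurring colony types can be two different bacteria when a culture's purity rests on streaking or nodule passage, since partners can stay together through both. Here, the founder is a microscopically verified single cell and the forms match genetically, so there was no second founder. We will therefore treat the isolate as one dimorphic strain without further purification. For each culture, we will divide rough colonies by total colonies, then compare these proportions among carbon sources, using independent cultures as the replicates.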